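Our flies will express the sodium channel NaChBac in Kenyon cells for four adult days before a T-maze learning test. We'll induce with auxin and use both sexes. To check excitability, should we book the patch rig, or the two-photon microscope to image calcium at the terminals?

**Best answer:** Terminal imaging reports a result without showing what produced it, and a replacement process can make a broken one look healthy. Partly opened, non-replicating virus particles keep synthesising DNA without their stabilising molecule, possibly because remaining membrane does its job.

In your flies, slow NaChBac depolarisations plus compensation probably replace spikes as the driver of calcium entry. You would overestimate firing and misread any learning defect.

Book the rig, because at four days these terminals respond normally while spiking is almost gone. Record on the maze day, from about ten cells per group, including induced controls without the channel. From −60 mV, give one-second steps up to +100 pA and count only narrow spikes. If patching proves impossible, point the microscope at the cell bodies.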